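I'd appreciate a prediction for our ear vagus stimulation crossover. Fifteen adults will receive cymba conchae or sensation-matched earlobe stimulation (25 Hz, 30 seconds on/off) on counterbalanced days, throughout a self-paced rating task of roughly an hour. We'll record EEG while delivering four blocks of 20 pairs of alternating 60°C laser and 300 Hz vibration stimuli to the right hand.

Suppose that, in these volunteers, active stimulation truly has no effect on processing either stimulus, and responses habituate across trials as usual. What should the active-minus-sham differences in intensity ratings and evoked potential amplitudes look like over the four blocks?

Let's sit in the volunteer's chair. Our ear tingles for thirty seconds, rests, and tingles again. Meanwhile our hand receives a brief burn, we rate it, then a buzz, and we rate that. The first stimuli are novel and command attention. As the minutes pass, they become predictable, heat receptors fatigue somewhat, and our cortical responses shrink. A break restores a little responsiveness before the decline resumes. We go through this on both days.

Because we set the pace, could one day last longer and leave us in a different state? Slower ratings would mean more ear stimulation and more recovery between stimuli. Extra stimulation does nothing to processing under our assumption, so only the spacing matters. With 160 stimuli in roughly an hour, we get about one laser pulse every 45 seconds, including breaks. Even five extra minutes adds only about four seconds to that gap. We would need a substantial pace difference consistently tied to the active condition, and matched sensations give us little reason to expect one. We also reach each block having received the same number of stimuli, while counterbalancing distributes second-day familiarity almost evenly.

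Our scalp electrodes may also pick up the ear current, somewhat differently from the two sites. To imitate an evoked response, that artefact would have to survive filtering and averaging. At 25 Hz it lies above most of the energy in the main evoked waves, and it should largely average away unless the hand stimuli are locked to the pulses.

We should therefore expect active-minus-sham differences scattered around zero in all four blocks, for both ratings and amplitudes, with laser and vibration alike. The two conditions should decline together, probably most steeply early on, giving an effect of block without a systematic condition effect or condition-by-block interaction.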